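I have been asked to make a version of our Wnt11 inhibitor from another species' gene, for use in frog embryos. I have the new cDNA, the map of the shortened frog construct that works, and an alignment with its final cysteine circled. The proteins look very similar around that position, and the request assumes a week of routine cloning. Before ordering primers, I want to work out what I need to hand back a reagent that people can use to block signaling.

I should clone several nearby endpoints together and let the embryos decide. Keeping the circled cysteine and a native ending does not guarantee potency. Human WNT11 inhibits better when it stops 12 residues before the aligned position, while frog Wnt11b gets worse with that same trim. So I cannot simply adopt "shorter is better" either.

First, I will make the aligned version, one about 12 residues shorter, and another neighbor if we can afford it. Each gets an immediate stop codon, since a stray tail can largely abolish activity.

Second, I will inject equal mRNA doses dorsally into siblings, alongside the full-length ligand and our working inhibitor, and leave some uninjected.

Third, I need a western blot against an epitope present in every construct I compare. I will divide each band by its loading control and express that relative to full length. A scarce protein is likely to be a poor inhibitor, though the blot will not tell me about degradation or secretion. A non-reducing gel is optional, because weak constructs can dimerize too.

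Fourth, I will sort pitx2c patterns into left, right, bilateral and absent. This is where I could most easily fool myself. Too much active Wnt11 mainly gives bilateral expression and inhibition gives more absence, so one "abnormal" column would mix opposite effects. Failed gastrulation and a lower β-catenin reporter signal are equally ambiguous. I want good accumulation together with more absent pitx2c.

Fifth, I will check that my favorite reduces nodal1 in the left-right organizer, using plasmid so that later, lower expression spares the tissue. Rescue with wild-type ligand would support specificity.

Finally, I will size the main experiment from each construct's own pilot rates, as there is no dependable potency ratio. The evidence behind all this covers only one ortholog pair, so I will label my choice the best of those tested.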